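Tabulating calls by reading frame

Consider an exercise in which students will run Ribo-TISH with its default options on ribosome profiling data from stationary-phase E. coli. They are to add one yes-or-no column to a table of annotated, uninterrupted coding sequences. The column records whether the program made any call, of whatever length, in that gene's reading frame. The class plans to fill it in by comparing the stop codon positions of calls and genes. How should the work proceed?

Use the stop codon comparison as planned. An ORF read in a gene's frame continues to that gene's stop, wherever it begins, so a shared stop on the same strand answers exactly the question posed.

A stricter rule is needed when the claim is that genes were recovered. In E. coli, default Ribo-TISH output reduced to the best call for each start often contains short ORFs nested within genes. Counting these as recovered genes exaggerates performance, and such claims call for a gene and a prediction to cover most of each other, conventionally 70%. In this exercise, however, a call of any length qualifies. A short in-frame fragment is a correct "yes," whatever caused the program to report it, and a coverage threshold would wrongly turn it into a "no."

The procedure has five steps.

1. Put the calls and the annotation on the same genome assembly and coordinate convention. Both should include the stop codon in their intervals, or both should exclude it.

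2. Find the stop end of every feature. It is the higher coordinate on the plus strand and the lower coordinate on the minus strand.

3. Give each gene and each call a key made of its sequence name, strand and stop position.

4. Remove duplicate keys from the calls, so that several alternative starts leading to one stop count only once.

5. Enter "yes" for every gene whose key appears among the calls, and "no" for the rest. For a summary, divide the number of "yes" entries by the number of genes in the table.

Calls on the opposite strand or in another frame have different keys, so they are excluded without further filtering. Head the column "at least one in-frame call," and report the proportion under that name.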